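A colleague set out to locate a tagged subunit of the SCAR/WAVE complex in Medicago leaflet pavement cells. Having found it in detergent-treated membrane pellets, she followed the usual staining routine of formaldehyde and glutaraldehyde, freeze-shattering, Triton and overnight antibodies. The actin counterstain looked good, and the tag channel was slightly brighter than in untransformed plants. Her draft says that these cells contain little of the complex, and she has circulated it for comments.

Repeat the staining with MBS crosslinking ahead of the aldehydes and again together with them. Good actin labeling beside a weak tag suggests that antibodies arrived but their target may have been extracted. The pellets do not exclude this, because ARP2/3 can be lost from fixed leaf cells even though it tolerates 1% Triton in microsomes. Exchanging Triton for saponin is not a demonstrated cure.

MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester) should go from dry DMSO into buffer immediately before use. The buffer is 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton at pH 6.9. Incubate leaflet pieces on the bench for 20 minutes with 400 µM MBS. Move them for 60 minutes into 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Once washed and shattered, they can take an hour of 0.1% Triton in PBS, followed by glycine washes and antibodies.

This advice rests on one laboratory's experience with ARP2/3 and may not transfer. She should run her original preparation and untransformed tissue in parallel, at equal exposure, before claiming scarcity.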